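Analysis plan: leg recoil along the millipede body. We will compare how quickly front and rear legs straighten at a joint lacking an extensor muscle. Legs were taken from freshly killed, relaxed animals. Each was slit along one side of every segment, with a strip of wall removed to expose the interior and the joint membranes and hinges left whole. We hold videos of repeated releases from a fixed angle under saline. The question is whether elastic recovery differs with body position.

Every segment in these legs is open to the bath. That matters because an intact detached leg can hold hemolymph behind a narrow coxa, its basal segment. Folding such a leg pressurizes the fluid, which then drives a return easily mistaken for elasticity. With wall removed on both sides of the joint, no such pressure can build. We will therefore treat recovery as elastic and analyze the videos directly, without further dissection.

1. Track the joint angle from release until movement stops.
2. Calculate fractional recovery as (final angle − release angle) / (resting angle − release angle).
3. Record the time taken to cover half the recovered angle. Legs that stay folded receive zero recovery and no time.
4. Average the repeats within each leg, then average front and rear legs separately for each animal.
5. Report the mean paired difference and its confidence interval, using animals as the replicates.

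The conclusions will describe passive recovery in these preparations. Times will not be converted into forces, since drag and tissue damping also affect speed.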